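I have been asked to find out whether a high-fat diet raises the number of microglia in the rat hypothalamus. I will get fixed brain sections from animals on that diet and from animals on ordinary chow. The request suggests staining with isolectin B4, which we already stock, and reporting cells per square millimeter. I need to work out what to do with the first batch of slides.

Most people would just count lectin-positive cells. But in fixed mixed rat cortical cultures, this lectin misses ramified microglia, so rounding can masquerade as multiplication. I don't know that sections behave likewise, so I need to check.

I'll co-stain both diet groups for Iba1, which labels both shapes, score the lectin alone, then reveal Iba1 and count what I overlooked. Diet might change the share missed, hence both groups. If the stains mark the same cells in each, I can use lectin totals. Otherwise I'll count with Iba1 and keep the lectin for round cells.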